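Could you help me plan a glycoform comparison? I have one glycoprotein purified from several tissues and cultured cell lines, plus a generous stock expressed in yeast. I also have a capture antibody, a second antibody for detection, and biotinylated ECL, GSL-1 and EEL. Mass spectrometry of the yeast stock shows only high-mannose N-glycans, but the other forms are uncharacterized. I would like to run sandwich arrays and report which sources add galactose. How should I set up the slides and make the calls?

Most people would start by making the yeast stock their negative control. However, all three of your lectins can bind such protein, and ECL and GSL-1 may give it more signal than a truly galactosylated form. A cutoff drawn from it could conceal positives, and a mannose-rich unknown could pass as galactosylated.

Reports from different labs conflict, and high-mannose cross-reactivity remains unproven as the cause. Test your stock beside buffer-only spots, and accept it as a control only for lectins it fails to bind. The plan below uses standard precautions that you should verify on your own slides.

First, prepare the capture surface. The antibody should recognize an unmodified peptide epitope, and its glycans should be oxidized and blocked after printing. If the epitope survives, boil samples for ten minutes in 0.5% SDS to free associated glycoproteins, then dilute into nonionic detergent.

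Second, match capture with your detection antibody. Titrate every form and compare within the rising range, because concentration can reorder samples and saturation can depress signal.

Third, and most important, digest portions of the test protein to make your negatives. ECL calls for β1-4-galactosidase, while GSL-1 calls for α-galactosidase plus α-N-acetylgalactosaminidase. For N-linked ligands, including those of EEL, you can use PNGase F. Run mock digests, confirm removal by another method and measure capture again.

Fourth, calculate a separate cutoff for each lectin as the mean of replicate digested wells plus three standard deviations. Investigate controls well above buffer before using them. Count only signals that clear the cutoff and drop on digestion.

Fifth, screen all samples for high-mannose glycans. Microvirin selects for Manα1-2Man, while ConA and GNL are broader. Binding makes your three galactose readouts ambiguous.

Finally, report galactose only when galactosidase sensitivity or mass spectrometry backs it. Endo H sensitivity points to high-mannose or hybrid glycans. Inhibition by free sugar implicates the lectin's binding site without revealing which glycan it held.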